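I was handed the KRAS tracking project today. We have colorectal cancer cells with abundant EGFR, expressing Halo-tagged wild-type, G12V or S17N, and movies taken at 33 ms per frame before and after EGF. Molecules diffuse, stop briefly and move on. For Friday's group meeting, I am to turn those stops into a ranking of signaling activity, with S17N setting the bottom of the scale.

S17N is inactive, but it grips its exchange factor, and EGF brings that factor to the membrane. Any slow partner can stop KRAS. Since SOS1 can be trapped about twice as much as BRAF, my supposed floor could exceed even G12V. I'll use serum-starved wild-type instead.

I need SOS1 and BRAF tracks at matching times after EGF, below one molecule/µm². Then I can estimate trapping as Σ pᵢfᵢ, weighting each free or bound state's trapped fraction by the share of time spent in it.

For tracks of at least ten frames, I'll count stays within a 50 nm radius lasting five frames or more, after checking our localization precision. I'll report trapped time over tracked time, event frequency and zone size.

Activity needs its own measurement, so I'll request a GTP pull-down. High trapping with low loading and two-color overlap with SOS1 would suggest unproductive binding. Results differ between labs, so I should see whether depleting SOS1 reduces the stops in our cells before naming a cause.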